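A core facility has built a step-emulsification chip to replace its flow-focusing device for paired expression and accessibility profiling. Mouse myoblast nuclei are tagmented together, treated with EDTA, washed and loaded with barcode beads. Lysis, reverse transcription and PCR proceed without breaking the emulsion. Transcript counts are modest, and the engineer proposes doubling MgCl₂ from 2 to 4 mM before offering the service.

**1. What would transcript counts alone fail to reveal?**

The ATAC fraction of reads in peaks (FRiP) is likely to fall as RNA improves. Whatever chip makes the droplets, Tn5 and loose adapters can apparently persist through quenching and washing. The inferred explanation is that magnesium revives Tn5, which attacks DNA from lysed nuclei, while adapters prime stray products.

**2. How can the engineer keep the gain without that loss?**

She should use 4 mM MgCl₂ and supplement the mix before loading the chip. Each droplet should contain 1 µM of a decoy duplex that the primers cannot amplify, to occupy Tn5, and 0.5 µM of a 3′-blocked oligonucleotide complementary to the Tn5 adapter. Either may work alone, but including both is a sensible default.

**3. What would show that the service is ready?**

From one batch of nuclei, she should run 2 mM alongside 4 mM with neither, each and both additives. At equal depth, the supplemented mix should approach the 2 mM FRiP while retaining the 4 mM UMI yield. New primers or Tn5 loads require retitration and a check that the blocker spares barcoding.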